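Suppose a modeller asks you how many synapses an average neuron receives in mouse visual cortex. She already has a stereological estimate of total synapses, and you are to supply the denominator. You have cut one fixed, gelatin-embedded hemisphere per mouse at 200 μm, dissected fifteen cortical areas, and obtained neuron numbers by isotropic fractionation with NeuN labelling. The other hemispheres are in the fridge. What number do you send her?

Your counts come from whatever reached the homogenizer after all those fragments were cut, trimmed and moved. Each step probably costs a little, and altogether you can lose 25-30% while collecting every piece you can see. Now divide her synapses by that count. Every neuron appears to receive roughly 40% more synapses than it does.

So go to the fridge. Dissect each opposite cortex whole, with the same borders and treatment of white matter, and count its nuclei. Divide that total by the same mouse's sum over all fifteen areas. Multiply its visual cortex neuron count by this factor, and only then average across mice. Send her the raw counts and factors too, after checking that the factors resemble one another. Leave her stereological number alone.

You are assuming that the hemispheres match and that all areas and cell types lose the same proportion. Selective loss of neurons would remain uncorrected.

And if the fridge is empty? For a preparation like this, use about 1.4 and tell her it is borrowed. It rests on little evidence, so carry at least 1.25-1.6 through her calculation until you can calibrate.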